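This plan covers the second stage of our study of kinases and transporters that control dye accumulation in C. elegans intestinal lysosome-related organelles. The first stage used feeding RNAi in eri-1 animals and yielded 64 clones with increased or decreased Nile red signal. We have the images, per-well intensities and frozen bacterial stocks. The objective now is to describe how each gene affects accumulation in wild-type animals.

**Predictions.** We expect many hits to weaken and, as a separate class, a few to reverse, some perhaps substantially. A shrinkage-only model would miss the latter, because it treats enhanced RNAi as simple amplification. Their frequency is poorly known and will be estimated here.

**Measurement.** Synchronized eri-1 and N2 animals will be assayed in parallel, with pgp-2 and glo-3 as low-signal controls. The effect in each strain will be log2(clone intensity / that strain's empty-vector intensity). All tests will be two-sided, and disagreement with the first stage will never justify exclusion.

**Classification.** We will graph N2 against eri-1, showing the diagonal and zero axes, and report retained, weakened, unresolved and reversed hits. To count as reversed, a clone must have one confidence interval wholly above zero and the other wholly below, and must repeat independently.

**Interpretation.** After checking images for small, arrested or damaged animals, we will titrate reversed clones with empty-vector bacteria in eri-1. If lower doses reproduce the N2 direction, we will favor depletion depth as the cause. If not, we will compare intestinal with neuronal knockdown, since enhanced RNAi reaches neurons, where a gene might act oppositely. Assigning these genes a regulatory role will require a mutant allele or tissue-specific rescue.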